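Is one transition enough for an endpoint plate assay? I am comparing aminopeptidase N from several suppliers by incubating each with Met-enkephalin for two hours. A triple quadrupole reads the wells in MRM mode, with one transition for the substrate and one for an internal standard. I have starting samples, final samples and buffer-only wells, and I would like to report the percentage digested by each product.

Add transitions for oxidized Met-enkephalin, which is still uncleaved but invisible to your method. It could approach half the peptide in two hours. For singly charged precursors, add 16 and 32, shifting product ions only if they retain the oxidized residue. Calibrate relative responses with an oxidized standard, since fragmentation can differ.

In each well, sum the response-corrected unmodified and oxidized areas and divide by the internal standard area to get R. Percent digested is 100 × [1 − R(final)/R(start)]. Subtracting buffer-only wells is unreliable because oxidation may differ between enzyme preparations.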